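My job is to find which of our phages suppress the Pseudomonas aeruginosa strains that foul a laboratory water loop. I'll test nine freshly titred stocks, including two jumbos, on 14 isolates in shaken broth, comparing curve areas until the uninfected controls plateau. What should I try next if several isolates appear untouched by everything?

Dead stocks would be most people's first thought, but fresh titres rule those out. I'm less sure about when I stop counting, because an allowance of time that suits fast agents makes slow ones look powerless. The inhibitor MG132 stops some dividing human cells within minutes, yet seems useless in fly cells unless given half an hour or more, probably because it enters slowly.

My plateau cutoff could be equally impatient, leaving me with false gaps in coverage. Some phages, certain jumbos included, only lyse cultures after the controls have stopped growing.

So my next move is a longer window, and I'll record a full day from the start. I'll integrate every pair over 0–24 hours and accept area ratios below 0.8 that lie outside control scatter. Late lysers will stay on my list, with their speed noted separately.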